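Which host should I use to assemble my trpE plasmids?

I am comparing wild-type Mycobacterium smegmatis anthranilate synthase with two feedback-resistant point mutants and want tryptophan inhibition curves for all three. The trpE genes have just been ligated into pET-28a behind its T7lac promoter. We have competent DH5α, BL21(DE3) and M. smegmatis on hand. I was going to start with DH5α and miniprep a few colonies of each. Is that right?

Yes, start with DH5α. These alleles can be troublesome when they are expressed during cloning, as happens with the constitutive hsp60 promoter on a shuttle plasmid. In that arrangement E. coli may yield only the wild-type construct, even in rich medium, and the remedy is to electroporate the ligations into mycobacteria and confirm them there.

Your genes are under T7lac control, and DH5α has no T7 RNA polymerase. They will remain essentially silent, so there is little reason for the cells to treat mutant and wild type differently. Besides, pET-28a does not replicate in M. smegmatis.

Transform all three ligations, select on kanamycin, and include a vector-only control. Miniprep a few colonies per construct, check them by digestion, and sequence each insert in full. Move the confirmed plasmids into BL21(DE3), grow the cultures uninduced to mid-log phase, and add IPTG when you want protein for your inhibition curves. If none of the constructs appears, including the wild type, look at the ligation and the competence of your cells.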